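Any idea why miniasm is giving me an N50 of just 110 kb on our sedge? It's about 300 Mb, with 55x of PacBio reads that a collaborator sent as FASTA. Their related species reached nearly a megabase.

My best bet is that these are raw CLR subreads, whose errors and chimeras can fragment miniasm's graph. Ask your collaborator whether they were corrected, and run seqkit stats -a. Headers sharing a movie and ZMW number come from one molecule, so your 55x may overstate independent coverage.

Correction can also fragment miniasm assemblies, depending on the tool and dataset. If they were corrected, get the raw reads, rerun miniasm, polish and compare.

If read N50 is above roughly 10 kb, run Flye on the raw reads with --pacbio-raw. Check that minimap2 used -x ava-pb, too. If they turn out to be HiFi, use hifiasm.

Much shorter reads would explain the result themselves, and call for a longer library. Otherwise, suspect heterozygosity or repeats, which can differ greatly between relatives. An assembly well over 300 Mb with duplicated BUSCOs after polishing points to haplotypes, so try Canu from raw reads, followed by purge_dups.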